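Collecting a sample doesn't stop its chemistry, and the longer it is handled, the less of its original state remains.

In a protein-binding assay, a truncated protein can break down over hours in cold cell extract while the intact version survives, possibly because the proteasome, which destroys proteins, is still active. The loss is easily misread as weak binding.

In refrigerated cattle blood, the white cells called neutrophils begin programmed death within a working day. An evening assay finds fewer healthy cells than the animal supplied. Both errors credit biology with something that happened on the bench.

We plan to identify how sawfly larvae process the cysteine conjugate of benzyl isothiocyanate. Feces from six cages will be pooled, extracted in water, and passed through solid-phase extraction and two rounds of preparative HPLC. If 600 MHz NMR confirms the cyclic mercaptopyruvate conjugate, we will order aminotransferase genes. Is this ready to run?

The first observation comes after three separations, so a fragile metabolite could vanish unseen, like the truncated protein, while its product accumulates, like the dying cells. With sulforaphane in beetle feces, a 4-amino analogue that retains the cysteine nitrogen converts spontaneously to the mercaptopyruvate conjugate during purification. The benzyl compound may do likewise, so even a perfect spectrum wouldn't establish transamination. Add these steps before ordering genes.

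1. Examine fresh, unpurified extract by LC-MS for a compound 0.984 Da lighter, and follow both peaks through each separation.
2. Feed the [¹³C₃,¹⁵N]cysteine conjugate. An amino form retaining the nitrogen should gain four daltons, against three for the product.
3. If it does, favour enzymes that oxidise amino groups, and test tissue extracts for oxygen or keto acid dependence, since transamination could operate alongside.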